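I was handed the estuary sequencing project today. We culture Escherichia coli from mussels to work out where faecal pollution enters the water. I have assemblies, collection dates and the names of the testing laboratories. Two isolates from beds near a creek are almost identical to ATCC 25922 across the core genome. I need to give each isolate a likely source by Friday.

I cannot call these contaminants on similarity alone. Descendants of Salmonella ATCC 14028 circulate outdoors while matching laboratory stocks. That may not extend to this strain, so I will look for verified field recoveries by laboratories that do not use it.

I will also check when our laboratories handled it, review what drains into the creek and request independent resampling. Engineered markers would indicate laboratory origin, while newly acquired natural plasmids or prophages would suggest time outside. Finding neither decides nothing. For now, both isolates stay in, marked unresolved.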